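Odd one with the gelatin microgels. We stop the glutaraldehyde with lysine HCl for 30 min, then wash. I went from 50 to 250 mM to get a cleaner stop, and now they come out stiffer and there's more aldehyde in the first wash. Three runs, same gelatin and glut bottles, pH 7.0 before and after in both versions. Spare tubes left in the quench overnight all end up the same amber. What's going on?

My best bet is that the stronger quench is slower. Lysine HCl brings equimolar chloride, and added salt can slow its reaction with glutaraldehyde enough to outweigh the extra amine. The gelatin then keeps cross-linking, and more aldehyde reaches the wash. The matching amber shows only that both finish eventually, and your pH readings rule out acidification.

Three other effects could contribute:

- Lysine has two amines and forms reactive adducts that can bridge gelatin chains or release aldehyde in the wash.
- The extra salt may shrink the gels while they are still cross-linking, locking in a denser network. Smaller diameters would point this way, and the fix is constant ionic strength until the glutaraldehyde is gone.
- Lysine or its colored products may bias the aldehyde assay. That would not explain the stiffness, but calls for matched blanks and standards.

To separate these, split one batch four ways: 50 mM lysine, 250 mM lysine, 50 mM lysine plus 200 mM NaCl, and two quick buffer washes followed by 250 mM lysine. Compare first-wash aldehyde, then diameter and stiffness after equilibrating in the same buffer. If NaCl reproduces the problem, it is salt. If it does not, and prewashing prevents it, suspect lysine bridging.

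The best concentration depends on your buffer and glutaraldehyde level, so also run gel-free mixtures with 20, 50, 100 and 250 mM lysine, plus the NaCl control. Read absorbance at 437 nm every five minutes for half an hour, and pick the fastest. Color is indirect, so confirm with your aldehyde assay at 30 minutes.

For the next real batch, go back to 50 mM lysine. Expect an incomplete stop at 30 minutes, so wash promptly until the aldehyde reading reaches blank. If you need not match earlier batches, remove the glutaraldehyde first with two quick, consistently timed washes, then quench in 100 mM glycine (the free amino acid, which has one amine and no chloride) at pH 7.5 for 30 to 60 minutes. Judge the stop by the last wash and an overnight soak.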